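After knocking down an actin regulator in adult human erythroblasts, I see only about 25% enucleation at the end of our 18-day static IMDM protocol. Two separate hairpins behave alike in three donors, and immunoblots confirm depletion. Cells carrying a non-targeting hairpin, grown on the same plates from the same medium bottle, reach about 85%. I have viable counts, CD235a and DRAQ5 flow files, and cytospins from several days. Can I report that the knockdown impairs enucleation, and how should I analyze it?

Most people would first compare each knockdown with its donor-matched control, and that is the right analysis here.

The basal medium becomes a suspect when enucleation is low throughout an experiment, controls included, particularly around day 8 in IMDM. That base can limit differentiation even with 10% plasma. In such cases, human plasma-like medium with erythropoietin, holo-transferrin and 2% serum can roughly double the rate and raise cell numbers. Your controls, however, reach about 85% from the same bottle. Your longer protocol plainly supports enucleation, so there is no shared ceiling to explain the deficit and no need to change base.

1. Apply identical gates to all samples. Remove debris, doublets, dead cells and free nuclei, which are smaller than about 7 µm.
2. Score the CD235a-positive, DRAQ5-negative fraction, and confirm it on cytospins with the sample labels hidden.
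3. Work out reticulocytes per input cell by multiplying the viable count by that fraction and dividing by the number seeded. This reveals losses that a percentage would conceal.
4. Calculate the difference from control for each hairpin within each donor. Average replicate wells first, treat donors as the biological replicates, and show all three pairs with the mean difference and its confidence interval.
5. Examine the earlier cytospins. An accumulation of orthochromatic erythroblasts points toward a defect near nuclear extrusion, while an excess of younger cells suggests delayed maturation. Falling viable counts would suggest that poor survival contributes.
6. Present the immunoblots alongside these measurements, and state the medium and harvest day.

You can report that depleting the protein reduces enucleation under these conditions. Agreement between two hairpins makes an off-target effect less likely, and rescue with a hairpin-resistant construct would strengthen the claim. Let the morphology determine whether you describe the defect as specific to extrusion.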